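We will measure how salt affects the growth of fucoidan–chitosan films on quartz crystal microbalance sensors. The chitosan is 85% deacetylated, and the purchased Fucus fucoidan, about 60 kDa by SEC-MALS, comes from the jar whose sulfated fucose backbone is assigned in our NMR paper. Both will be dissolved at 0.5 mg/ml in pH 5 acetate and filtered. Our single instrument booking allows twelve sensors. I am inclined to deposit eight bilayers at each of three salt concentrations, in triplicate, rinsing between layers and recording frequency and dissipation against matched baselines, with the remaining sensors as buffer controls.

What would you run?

Three salt levels in triplicate use nine sensors and leave one buffer control for each level, which fits the booking well. A fourth concentration would cost the controls, and for a first comparison they are worth more than the extra point.

The identity of the fucoidan could have been a worry, since commercial preparations vary in composition and purity. Here, though, the material comes from the very jar characterised by NMR and has a measured molar mass, so further analysis is unlikely to change the experiment. Using that one batch throughout also keeps its variability out of the salt comparison. Charge should not be a problem either, as chitosan of this deacetylation is soluble and largely protonated at pH 5, while the sulfate groups remain ionised.

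Salt changes the density and viscosity of the liquid, which shifts both signals even without a film, but the matched baselines and buffer controls account for that. The films may well be soft and hydrated, so a larger frequency shift could reflect trapped water as well as polymer. Recording dissipation already shows when a rigid-film conversion is unsuitable, and the results can be read as growth of the hydrated film. There is also some chance that the highest salt level weakens the complexes enough to strip material during deposition, but that would appear in the stepwise traces and would itself be part of the answer. Eight bilayers may not settle whether growth is strictly linear or exponential, though they should reveal any substantial difference between conditions.

I would run it as proposed, with eight bilayers at each of the three salt concentrations in triplicate and the remaining three sensors as buffer controls.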